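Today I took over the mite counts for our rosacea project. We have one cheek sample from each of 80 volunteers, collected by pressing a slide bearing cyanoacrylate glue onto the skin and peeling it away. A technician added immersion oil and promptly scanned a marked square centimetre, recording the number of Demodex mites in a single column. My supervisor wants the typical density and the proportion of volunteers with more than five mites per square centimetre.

The single column makes me pause, because a short checklist can lose positives in scabies scrapings. There, the blade cuts mites apart and hatched eggs leave broken shells, so a reader looking for whole specimens may pass over the only evidence on the slide.

Does that mechanism operate here? These samples were lifted with glue. No blade passed through them, and the mites come away within the follicle contents. Shells have no bearing on the answer either, since I have been asked for mite density and eggs do not enter that count. I see no reason to add fragment categories or request new readings, so I will do the standard analysis.

1. I will match the 80 entries to the bench sheets, checking that each volunteer appears once and that a zero means a slide was read and no mites were seen. Blank entries will stay missing.

2. I will calculate density as mites counted divided by area examined. The area is one square centimetre throughout, so each count is already the density.

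3. I will plot the values and report the median and interquartile range, because a few heavily colonized cheeks could pull the mean upward.

4. I will divide the number of volunteers with six or more mites by the number with a readable sample, and attach a 95% Wilson confidence interval. A count of exactly five does not exceed the threshold.

5. I will describe the site, adhesive, area and counting procedure, so that others can judge whether their densities are comparable with ours.

6. I will note the ordinary sampling limit. A surface lift reaches only the upper part of the follicles in one small patch, so a zero does not prove that someone carries no Demodex.

The existing column gives me what I need, and I can use the counts as recorded.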